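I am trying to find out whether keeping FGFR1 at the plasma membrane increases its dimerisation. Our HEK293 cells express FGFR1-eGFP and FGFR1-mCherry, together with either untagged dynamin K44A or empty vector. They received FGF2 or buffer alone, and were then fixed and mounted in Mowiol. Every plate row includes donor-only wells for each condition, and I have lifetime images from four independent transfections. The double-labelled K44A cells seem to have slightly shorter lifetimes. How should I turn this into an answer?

Your block is an untagged dynamin mutant, so it brings no fluorescent compound into the sample. Lifetimes become misleading in this sort of experiment when a drug such as dynasore lingers after fixation and adds its own rapid decay to the donor signal. Your cells received no such drug, and you can use the standard analysis on the images you already have.

1. Select the plasma membrane with one segmentation rule for all conditions. Apply your normal background handling, and exclude regions that are saturated or have too few photons to fit.

2. Fit the donor decays with the same model and instrument response throughout. Obtain one mean lifetime per cell, and then summarise each well.

3. Pair each double-labelled well with the corresponding donor-only well in its row, since baseline lifetime can vary across a plate.

4. Calculate E = 1 − τDA/τD. Here τDA is the lifetime with mCherry present, and τD is the donor-only value. As an arithmetic example, 1.80 ns against 2.00 ns gives 10%.

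5. Compare cells over a similar range of acceptor brightness, because acceptor abundance affects how many donors have a partner to transfer energy to.

6. Within each transfection, compare K44A with empty vector, both with and without FGF2. To isolate the ligand response, subtract the buffer efficiency from the FGF2 efficiency first. Report the differences with confidence intervals, treating the four transfections as your replicates.

7. Confirm in your images that K44A suppressed ligand-induced FGFR1 vesicles. Your biological interpretation depends on this receptor actually staying at the surface.

If uptake is blocked and efficiency is reproducibly higher with K44A, read the shorter lifetime as increased FRET, consistent with more receptor association at the membrane. If the interval includes zero, report that the experiment has not resolved a difference.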